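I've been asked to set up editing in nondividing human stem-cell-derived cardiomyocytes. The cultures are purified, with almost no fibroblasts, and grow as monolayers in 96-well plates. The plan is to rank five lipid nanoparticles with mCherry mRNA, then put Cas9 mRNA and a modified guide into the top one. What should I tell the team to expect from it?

Signal from contaminating fibroblasts would be the usual concern, but these cultures have hardly any. What bothers me is the swap of cargo between choosing and using. Carriers needn't handle all loads equally well, so a league table for one load may not hold for the next.

I'd be selecting for one short RNA and then relying on a long RNA plus a guide. If the order changes, we'll get less editing than we could, and blame the cells. In human neurons a severalfold brighter formulation can edit worse, probably owing to packaging or release. For cardiomyocytes that's only my suspicion.

I'll tell the team that brightness can't promise the best editor, and that the dimmer particles stay until we have indels. I'll load every tolerated candidate with equal masses of Cas9 mRNA and guide, borrowing the neuronal starting dose of 125 ng per 20,000 cells and adding a lower one, in triplicate. Sequencing at two weeks, alongside viability, should show whether the mCherry order holds.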